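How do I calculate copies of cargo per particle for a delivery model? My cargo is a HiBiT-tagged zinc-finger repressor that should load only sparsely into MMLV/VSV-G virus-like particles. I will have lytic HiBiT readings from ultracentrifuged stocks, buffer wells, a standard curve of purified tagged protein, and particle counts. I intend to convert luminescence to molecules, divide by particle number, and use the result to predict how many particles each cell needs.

Before converting anything, compare three independent tagged stocks with three identically concentrated untagged stocks, at equal volume and dilution. These particles give lytic signal without HiBiT, which buffer misses. With sparse loading it could dominate, inflating copies per particle and understating the dose needed. If the tagged readings clearly exceed the untagged spread, subtract the untagged mean, convert using your curve's slope, and divide by the particles per well. Confirm a weak positive by immunoblot. If they do not, report the repressor as not detected above untagged background and give the model no copy number.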